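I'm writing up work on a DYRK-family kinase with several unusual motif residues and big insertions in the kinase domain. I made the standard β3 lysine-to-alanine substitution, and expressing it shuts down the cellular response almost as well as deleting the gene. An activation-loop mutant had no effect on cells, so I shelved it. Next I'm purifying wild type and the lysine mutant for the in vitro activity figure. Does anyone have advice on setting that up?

Best answer: A mutant's effect in cells need not track its catalytic activity, because expression and partner binding matter too. In a divergent DYRK, the lysine mutant can be strongly dominant negative yet about half active, while nearly dead mutants produce no phenotype. Your shelved construct could be the better control.

Purify both, and fill out the set so that it covers the activation-loop tyrosine (to phenylalanine), the atypical loop residues and the catalytic aspartate. Use wild type to pick a generic substrate and a linear reaction time. Then test equal amounts side by side with a mock purification, on one unsaturated exposure, replicating enough to see a twofold change.

Express each as 100 × (mutant − mock)/(wild type − mock), and reserve the label "inactive" for a well-behaved protein near background. Show expression and phenotype next to those values.

There is little evidence on how often lysine mutants stay active, so yours may prove dead after all. This comparison will tell you, especially if you can repeat it on a native substrate.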